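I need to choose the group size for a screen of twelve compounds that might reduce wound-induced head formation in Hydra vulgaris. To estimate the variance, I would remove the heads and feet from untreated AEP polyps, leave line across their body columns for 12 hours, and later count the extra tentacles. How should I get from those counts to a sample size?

Collect the baseline in Basel or 105, because AEP will give you no response for a compound to reduce. All three induce Wnt genes after this operation, but only the first two form ectopic oral structures. Any other stock would need a pilot beside Basel.

Remove both ends, immediately insert 0.3 mm line across the mid-column, and withdraw it after 12 hours, excluding animals healed around it. Count ectopic tentacles on day four. Base your power calculation on that mean, that variance and the smallest reduction worth detecting, then screen in the same strain.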